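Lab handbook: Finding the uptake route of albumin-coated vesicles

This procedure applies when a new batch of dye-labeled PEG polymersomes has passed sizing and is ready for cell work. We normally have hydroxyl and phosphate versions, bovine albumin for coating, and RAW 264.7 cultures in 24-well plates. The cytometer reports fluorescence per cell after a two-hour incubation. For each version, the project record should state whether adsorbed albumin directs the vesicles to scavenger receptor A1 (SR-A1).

1. Give each surface four conditions: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Never omit the bare pair. Although fucoidan competes for scavenger receptors, a saturating dose also raises uptake of protein-free PEG polymersomes in these cells, across surface chemistries. The coated pair alone can therefore understate or conceal blockade.

2. Wash the cells and work without serum, because serum proteins would coat the bare controls. Include particle-free wells for each treatment.

3. Titrate fucoidan on both preparations, including 2.5 mg/mL given 30 minutes before particles. Inhibition may emerge only at saturation, so a low-dose negative settles little.

4. Subtract the corresponding particle-free signal from each median. Within each biological replicate, divide the fucoidan value by the vehicle value to obtain R. Measure R(bare) every time, since no general correction factor exists.

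5. Fit log fluorescence against coating, fucoidan and their interaction, accounting for replicate. The interaction asks whether albumin changes the response. R(coated)/R(bare) is only a summary, because it assumes both preparations are enhanced equally.

6. Read the two responses together. When bare uptake increases, a coated decrease supports protein recognition, an unchanged coated signal may conceal blockade, and a matching increase provides no evidence of recognition.

7. Check viability and surface SR-A1 at the chosen dose, since damage or receptor loss would alter the interpretation.

8. Record circular dichroism and zeta potential. Polarity does not reliably predict albumin unfolding, and albumin can raise uptake of phosphate vesicles simply by shielding their charge.

9. Confirm SR-A1 by knockdown or a blocking antibody, because fucoidan has other targets.

The enhancement is unexplained, and the evidence covers only one cell line and polymer family. Use the bare pair to check for it whenever you change cells or materials.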